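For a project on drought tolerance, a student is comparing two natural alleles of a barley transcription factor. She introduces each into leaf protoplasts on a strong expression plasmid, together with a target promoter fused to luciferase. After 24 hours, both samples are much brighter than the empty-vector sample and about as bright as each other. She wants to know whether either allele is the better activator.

Question 1. Does matching brightness mean matching strength?

It does not. When an activator is abundant for long enough, something else in the cell can become limiting. The stronger allele stops gaining, the weaker one closes in, and a difference as large as threefold may disappear.

Question 2. How can she give a difference the chance to show?

She should sample sooner, trying about 9 hours after DNA delivery. She can also make a twofold dilution series of the activator plasmid, reaching down to about a sixteenth of her usual amount or lower, and read it at 24 hours. The reporter amount stays the same, and empty vector replaces the missing DNA. In every condition, she divides each allele's signal by the matching control and takes the ratio of those two values, without pooling conditions.

Question 3. How will she recognize a fair comparison?

Both alleles will stand clearly above the control, brighten further with extra time or plasmid, and be equally abundant by immunoblot. The 9-hour suggestion comes from limited work in mammalian cells, so these checks must decide the window in barley.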